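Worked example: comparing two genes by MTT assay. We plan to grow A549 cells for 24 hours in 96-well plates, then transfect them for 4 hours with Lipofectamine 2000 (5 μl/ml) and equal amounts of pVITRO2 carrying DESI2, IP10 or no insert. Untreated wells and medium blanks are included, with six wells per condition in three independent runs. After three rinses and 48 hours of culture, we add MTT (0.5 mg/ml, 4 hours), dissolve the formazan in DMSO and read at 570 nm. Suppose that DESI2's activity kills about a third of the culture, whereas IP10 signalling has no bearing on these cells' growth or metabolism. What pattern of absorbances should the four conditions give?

Let's start with what 570 nm actually reports. We are measuring formazan made by living cells, so after subtracting the medium blank, the signal is roughly cell number multiplied by reducing activity per cell. Anything that kills cells, slows division or dampens metabolism lowers it.

What would we see if neither gene did anything? All three transfected groups would still have met cationic lipid and plasmid DNA, which can cost some viability, so they would probably sit together below the untreated wells. Four hours of exposure followed by rinsing should keep that loss modest, and the empty vector shares it. That makes empty vector our reference for both genes.

Could IP10 lower the signal simply because cells have to make and secrete it? To mimic DESI2, that burden would have to remove about a third of the whole culture's reducing activity. For a small chemokine that epithelial cells readily secrete, this is unlikely, and we have stipulated that its signalling has no effect here.

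Could anything hide DESI2's killing? If the control wells became crowded over these three days, survivors could catch up, or the signal could flatten at high cell numbers. That would have to be substantial to erase a one-third loss, and seeding so that controls remain subconfluent keeps it small. We needn't discount again for transfection efficiency, because the third already refers to the whole culture.

So we expect untreated wells to read highest, empty vector and IP10 to be about equal and probably somewhat lower, and DESI2 to be clearly lowest, at roughly two thirds of the blank-corrected empty vector value. As a rough illustration, if untreated is 1.0 and transfection costs a tenth, we get 0.9 for empty vector, 0.9 for IP10 and 0.6 for DESI2.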